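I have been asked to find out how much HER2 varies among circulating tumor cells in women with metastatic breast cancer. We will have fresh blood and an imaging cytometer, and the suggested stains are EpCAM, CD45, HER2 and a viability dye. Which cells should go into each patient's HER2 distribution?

I can't require CD45 negativity, because imaging shows CD45 on some circulating breast cancer cells, and their HER2 would go unscored. To recover part of that population, I'll mark leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel and take live, lineage-negative, EpCAM-positive cells. CD45 will only subdivide them.

In some metastatic breast cancers, tumor cells also carry CD3 and sometimes CD14. I'll therefore hold lineage-positive, EpCAM-positive events separately, review their images, add copy-number profiling if feasible, and score HER2 on those that pass.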